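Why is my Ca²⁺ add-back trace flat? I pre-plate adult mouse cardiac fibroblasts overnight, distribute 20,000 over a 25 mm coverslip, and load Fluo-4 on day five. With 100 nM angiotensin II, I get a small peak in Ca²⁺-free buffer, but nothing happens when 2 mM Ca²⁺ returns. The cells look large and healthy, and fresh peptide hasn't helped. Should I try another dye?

Suspect your plating before your dye. You are seeding about 40 cells/mm², and such isolated fibroblasts drift toward a myofibroblast state by day five, with reduced release and little or no entry. Another indicator won't restore that.

Put 10,000 of your pre-plated cells in a single 10 µL droplet, at most 6 mm wide, on a dry coverslip. Keep it humidified for 1–2 hours before gently topping up. Record from individual cells inside the resulting island. Aim above 300 cells/mm², but try several densities, since that figure has only modest support.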